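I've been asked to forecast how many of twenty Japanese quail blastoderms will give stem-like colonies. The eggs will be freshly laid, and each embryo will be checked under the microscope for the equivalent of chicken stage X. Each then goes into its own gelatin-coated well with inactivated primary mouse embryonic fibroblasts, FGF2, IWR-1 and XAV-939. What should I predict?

Variation in stage at laying is the obvious concern, but inspecting each embryo covers that.

What bothers me is that the cells underneath were picked by habit from a distant species. One supporting cell type can maintain a culture while a seemingly equivalent one lets it differentiate, even in identical medium.

Chicken blastoderm does badly on these primary fibroblasts under these conditions. If quail follows suit, I'd get around two cultures and might wrongly declare quail difficult. That is only a suspicion, since the reason for the chicken result is unknown.

For chicken, the answer is STO feeders, on which most embryos yield colonies. I'll therefore withhold a firm forecast and first divide spare quail embryos between primary fibroblasts and STO, both inactivated with 10 µg/mL mitomycin C for two hours. Each gets both inhibitors and 4 ng/mL FGF2. The fraction giving flat colonies with prominent nucleoli should decide my feeder and my estimate. I won't promise more than several passages.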